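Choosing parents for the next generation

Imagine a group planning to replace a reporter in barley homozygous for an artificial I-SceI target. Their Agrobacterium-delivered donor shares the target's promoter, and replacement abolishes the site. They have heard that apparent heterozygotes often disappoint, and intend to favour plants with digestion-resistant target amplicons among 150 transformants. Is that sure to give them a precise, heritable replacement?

It improves their odds, but does not guarantee one. Half-cut plants with correct junctions usually fail in this system, since their junctions lie elsewhere or are not transmitted. Heritable targeting concentrates in resistant plants, of which they can expect roughly fifteen. Some of these also fail, and even inherited events can have an oversized junction or a rearranged far end.

The group should self resistant, junction-positive plants first and seek offspring giving only the donor-derived target amplicon. They should call a replacement precise only after checking both ends, for example by blotting and long-range PCR.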